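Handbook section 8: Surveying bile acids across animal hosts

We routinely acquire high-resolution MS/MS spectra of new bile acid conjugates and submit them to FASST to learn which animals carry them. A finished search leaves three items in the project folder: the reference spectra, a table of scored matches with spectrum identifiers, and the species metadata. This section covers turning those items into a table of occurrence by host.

1. Download every hit's raw spectrum, setting aside failures. FASST scores simplified spectra, which probably masks disagreements, so direct counts can be many times too high.

2. Rescore all hits, because spot checks leave most errors in place. This step matters most. Pair unfiltered peaks one-to-one within 0.02 Da and evaluate Σ(aᵢbᵢ)/√(Σa² × Σb²) using consistently scaled intensities. The numerator takes paired peaks and the denominator takes all peaks, penalizing unexplained signals.

3. Initially accept cosines above 0.7 with at least three matched ions. Examine borderline and two-ion cases, since cutoffs can reject real compounds.

4. Note each query's pass rate, because conjugates may suffer unequal losses.

5. Search our references against non-putative library entries at these thresholds. Report the share of accepted hits whose query matches an isomer or different structure. This gives minimum ambiguity, since unknown structures are missed.

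6. Merge species data last, specifying spectra or samples. Compare with the initial pattern and across instruments, which can mimic host differences.

7. Verify important findings with standards under identical conditions, because matches remain putative.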